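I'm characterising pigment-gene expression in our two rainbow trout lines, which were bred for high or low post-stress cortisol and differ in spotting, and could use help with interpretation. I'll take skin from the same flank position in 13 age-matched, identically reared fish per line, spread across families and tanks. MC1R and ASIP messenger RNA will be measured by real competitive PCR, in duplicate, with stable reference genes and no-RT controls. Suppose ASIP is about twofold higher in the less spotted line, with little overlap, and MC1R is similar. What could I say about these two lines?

You could say that, at this age and flank position, the less spotted line has about twice as much ASIP messenger RNA as the more spotted line, with no detectable difference in MC1R messenger RNA. That would be a sound description of the two lines.

Thirteen fish per line with little overlap is convincing for a twofold difference, and spreading them across families and tanks makes one unusual family or tank an unlikely cause. Matching the sampling site is especially valuable because ASIP expression in fish varies strongly from back to belly. Your reference genes and no-RT controls cover RNA input and genomic DNA.

Selective breeding could have brought ASIP expression, spotting and cortisol response together through drift or linkage. That would matter if you were claiming a relationship across trout generally, but you are asking about these two lines, and the difference between them is real however it arose.

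The direction also makes biological sense. ASIP antagonises MC1R and reduces dark pigmentation, so more antagonist alongside similar receptor expression fits with fewer spots. You can reasonably present ASIP as a candidate contributor to the spotting difference. Report the fold difference and confidence interval for each gene, allowing for family and tank in the analysis, and plot the individual fish so that readers can see how well the lines separate.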